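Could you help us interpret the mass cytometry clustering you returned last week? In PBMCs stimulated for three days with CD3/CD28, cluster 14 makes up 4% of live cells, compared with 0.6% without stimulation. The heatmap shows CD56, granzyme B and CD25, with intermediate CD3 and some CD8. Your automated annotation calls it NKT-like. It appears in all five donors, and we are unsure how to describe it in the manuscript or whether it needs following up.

Cluster 14 could be activated conventional T cells expressing CD56, since stimulation lowers CD3 and induces CD25 and granzyme B. It could also be activated NK cells, which can express CD8 and pick up CD3 from activated T cells during contact. Our "NKT-like" label only reflects CD3 and CD56 coexpression and doesn't establish invariant NKT identity.

Before naming it, check the existing files:

- Plot CD3 against CD56 for individual events. Intermediate CD3 could be an average of T cells and activated NK cells, in which case the cluster needs splitting.
- Check NKp46 and CD16, if included. These favour NK cells when CD3 and any CD4 are well below T cell levels in the same sample.
- Compare DNA intercalator signal and event length with other blasts. High values suggest T cell and NK doublets.
- Inspect TCRγδ, Vα7.2 and CD161, if included, for γδ or MAIT cells.

Write "activated CD56+ CD3-intermediate cells, a subset expressing CD8" until the lineage is clear, and report paired donor frequencies. Follow up with flow cytometry only if your conclusions depend on their identity. Include CD1d tetramer, and add dye-labelled autologous NK cells before stimulation to see whether they acquire CD3 in your cultures.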